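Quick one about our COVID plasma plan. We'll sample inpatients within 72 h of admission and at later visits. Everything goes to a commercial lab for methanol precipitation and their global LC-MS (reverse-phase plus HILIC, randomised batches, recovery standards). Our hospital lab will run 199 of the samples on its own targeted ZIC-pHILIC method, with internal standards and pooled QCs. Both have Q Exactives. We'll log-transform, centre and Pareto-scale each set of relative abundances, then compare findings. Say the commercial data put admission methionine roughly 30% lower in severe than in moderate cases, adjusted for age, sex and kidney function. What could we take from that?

Methanol precipitation with LC–MS is well established for ordinary plasma. It relies on the analyte being soluble, reasonably stable and ionised comparably across samples. Free methionine is abundant and extracts readily, and COVID plasma retains those properties. Severe illness changes lipids and drug content, but ion suppression would need to remove nearly a third of the signal selectively in severe cases. That is unlikely with chromatographic separation and well-behaved standards.

The two laboratories will have different response factors, but a constant factor cancels in a severe-to-moderate ratio calculated within each platform. Disagreement is much more likely for weak or ambiguously identified features than for methionine, and the 199 shared samples test it directly.

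Oxidation to methionine sulfoxide during handling could also lower the signal. A 30% gap would require substantial, severity-linked mishandling, which nothing here suggests.

The result would support roughly 30% lower admission plasma methionine in severe disease, after adjustment for age, sex and kidney function, provided that figure comes from log abundances before Pareto scaling. The hospital assay will probably agree in direction and approximate size, giving analytical confirmation in the same patients. The association would not establish absolute deficiency, causation or benefit from supplementation, since reduced intake, treatment and altered metabolism could all contribute.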